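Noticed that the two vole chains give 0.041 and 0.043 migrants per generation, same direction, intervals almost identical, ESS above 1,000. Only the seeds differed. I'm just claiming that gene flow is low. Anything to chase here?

No, there's nothing to chase. A gap of 0.002 is the sort of Monte Carlo noise you expect between seeds, and matching intervals with ESS above 1,000 are good evidence that the chains have converged. Both estimates amount to about one migrant every 24 generations, which comfortably supports low gene flow.

Pool the samples after burn-in, report about 0.04 migrants per generation with the 95% credible interval, and say that two independent chains agreed.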